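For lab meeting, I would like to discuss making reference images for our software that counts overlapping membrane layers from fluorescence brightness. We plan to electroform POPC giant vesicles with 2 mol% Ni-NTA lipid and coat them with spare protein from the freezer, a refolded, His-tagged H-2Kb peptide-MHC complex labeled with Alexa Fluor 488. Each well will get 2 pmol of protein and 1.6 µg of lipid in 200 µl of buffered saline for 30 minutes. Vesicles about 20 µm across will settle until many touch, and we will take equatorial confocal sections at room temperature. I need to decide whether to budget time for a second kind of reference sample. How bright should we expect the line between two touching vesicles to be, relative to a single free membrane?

What would I expect from geometry alone? Two membranes closer together than the optical resolution should give twice the background-subtracted signal of one. That assumes each keeps its usual density of label at the contact, and my label is on a protein that can diffuse in or out.

How much protein is there? The lipid amounts to 1.6 µg ÷ 760 g/mol, or about 2.1 nmol. The outer leaflets then carry 2,100 pmol × 0.02 ÷ 2 = 21 pmol of Ni-NTA, against 2 pmol of protein. Even if each tag occupies three sites, 21 − 6 = 15 pmol remain free.

Could those spare sites matter? They might. A protein anchored to one vesicle could reach nickel on its neighbor through exposed histidines or a shared tag. Such bonds are weak, but many can act together between apposed membranes. Bridging would recruit protein and push the ratio above two.

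Is the protein itself inert? Folded class I MHC is not a recognized self-adhesion molecule. However, this is a freezer stock diluted to 2 pmol ÷ 200 µl = 10 nM, and any complexes that lose peptide and β2-microglobulin could become sticky. I cannot rule that out without knowing the peptide and the stock's condition.

Could the line be dimmer instead? The protein stands about 7 nm tall, so tight bilayer adhesion could exclude it. Gently settled POPC vesicles have little reason to adhere that strongly, so I consider this less likely.

Do the optics change anything? Equatorial sections cut both membranes edge-on, and integrating across each line handles differences in width. Unbound protein adds background, but that can be subtracted.

So what would I tell lab meeting? I expect about two at passive contacts, but I am only moderately confident that these contacts will be passive, and enrichment is the likelier failure. That is too uncertain for images meant to define the right answer. I would budget for protein-free, nickel-free vesicles carrying a trace of fluorescent lipid, comparing contacts with free membrane at the same orientation to cancel polarization effects.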